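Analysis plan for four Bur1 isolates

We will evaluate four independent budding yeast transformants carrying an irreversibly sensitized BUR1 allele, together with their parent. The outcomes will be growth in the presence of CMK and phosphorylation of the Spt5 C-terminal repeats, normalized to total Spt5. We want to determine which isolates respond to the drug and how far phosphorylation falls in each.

The conventional design, a liquid growth curve with an endpoint blot, would understate the response. Phosphorylation at least partly recovers 60–90 minutes after a single CMK dose, and in practice sensitized Bur1 cells go on dividing in liquid. On agar, the drug blocks their growth for days.

Our primary growth outcome will therefore come from threefold dilutions spotted on YPD containing 10 µM CMK, with a matched DMSO plate. An isolate will count as sensitive if it grows poorly only on CMK while the parent grows well.

Our primary biochemical outcome will be the normalized Spt5 signal 15 minutes after adding 20 µM CMK, relative to DMSO. Some residual signal is acceptable.

Because this behavior is not uniform across laboratories, we will also record liquid growth and blot each isolate and the parent at 0, 15, 60 and 90 minutes at working density. Later samples will describe how long inhibition lasts and will not be averaged into the primary outcome. Isolates with both a plate phenotype and a specific early drop will go forward.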